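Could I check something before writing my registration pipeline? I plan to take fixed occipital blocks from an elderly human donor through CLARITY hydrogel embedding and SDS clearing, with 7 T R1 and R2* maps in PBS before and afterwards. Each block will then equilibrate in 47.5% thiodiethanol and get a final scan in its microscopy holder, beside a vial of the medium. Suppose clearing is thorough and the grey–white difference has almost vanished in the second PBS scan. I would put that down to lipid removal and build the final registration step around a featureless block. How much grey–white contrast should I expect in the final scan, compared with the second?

Lipid removal is a reasonable explanation for much of the loss, since myelin strongly influences both R1 and R2*. Incomplete clearing is excluded by your premise, and using PBS for both scans makes that comparison fair. But a flat image in PBS doesn't establish that the block is uniform. Grey and white matter still differ in their retained protein scaffold, and probably in hydrogel density and residual iron. Clearing also tends to swell tissue, diluting those differences in highly mobile water.

Would they stay invisible in thiodiethanol? At 47.5%, you are replacing about half the solvent. The mixture is more viscous, brings exchangeable hydroxyl protons and its own carbon-bound proton signal, and can shrink the swollen gel and change protein hydration. Slower molecular motion and a denser matrix can make relaxation more sensitive to the remaining scaffold, and the solvent may partition differently between the two tissues. None of that requires lipid.

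If the medium merely shifted relaxation equally everywhere, the block would stay featureless and your vial would capture the offset. I see little reason to count on equal effects in two different matrices, however, and the vial cannot report interactions with tissue. Full equilibration removes diffusion fronts but leaves those interactions in place.

My expectation is therefore more grey to white contrast in the final scan than in the second, possibly enough to show the cortical boundary clearly again. I am only moderately sure of that, and can't predict its size or whether it will resemble the original contrast. I would base registration on the block outline, allowing for shrinkage and without assuming a uniform interior. Take one block through all three scans before fixing the pipeline, and use any returning boundary to refine the alignment.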